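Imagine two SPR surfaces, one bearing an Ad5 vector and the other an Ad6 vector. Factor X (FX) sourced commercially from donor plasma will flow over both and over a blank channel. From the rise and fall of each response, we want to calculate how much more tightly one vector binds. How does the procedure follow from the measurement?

Most people would divide the fitted constants, expecting reagent errors to cancel. Cancellation requires equal proportional errors, yet plasma FX can disturb SPR on particular adenovirus types. Each type therefore needs its own check. Try inhibiting factor Xa, a possible cause, with 125 µM GGACK for 30 minutes on ice. Separately dialyze treated and mock-treated FX, then inject each repeatedly over fresh surfaces. Withhold the ratio if both misbehave or if stable curves disagree. Calculate it if stable curves match, or from treated FX on both vectors if only that portion behaves.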